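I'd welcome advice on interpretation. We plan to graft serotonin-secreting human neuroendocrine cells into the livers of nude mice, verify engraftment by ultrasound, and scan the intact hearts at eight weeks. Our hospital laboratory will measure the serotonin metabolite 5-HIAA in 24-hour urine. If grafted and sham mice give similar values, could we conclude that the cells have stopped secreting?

Most people would suspect failed grafts, but your ultrasound will settle that.

Notice, though, that another process lies between the event you care about and the thing you count. A shortfall in that process looks just like absence of the event. Fungal mutants can fuse normally yet score poorly in colony-based mating assays, probably because the fused cells don't grow.

Secretion is your fusion, and conversion to 5-HIAA is your outgrowth. The cells are human, but their host can also clear serotonin by glucuronidation, so you might call an active graft silent. With other serotonin-producing liver tumors, mouse 5-HIAA can barely move while the right heart valves remodel. The explanation is untested and laboratories report different results, so check your own model.

Pilot serotonin itself alongside 5-HIAA in promptly frozen 24-hour urine. Compare ln(serotonin/creatinine) with shams and plot it against tricuspid and pulmonary valve volumes. A clear rise would support continued secretion whatever 5-HIAA shows.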